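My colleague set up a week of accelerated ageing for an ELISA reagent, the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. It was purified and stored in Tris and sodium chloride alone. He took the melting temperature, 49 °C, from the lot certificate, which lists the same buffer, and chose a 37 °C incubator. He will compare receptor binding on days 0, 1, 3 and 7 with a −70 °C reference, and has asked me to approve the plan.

The plan is sound. A borrowed melting temperature can mislead when the formulation differs: in 0.75% CHAPS, this trimer melts near 37 °C, apparently because of the detergent, and needs a hold near 25 °C. His buffer contains no detergent and matches the certificate, so 49 °C applies and he has the usual 12 °C margin. He should proceed at 37 °C and sample as scheduled. Detergent effects are inconsistent across proteins, even in direction, so he should measure a new melting curve if he ever adds one.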